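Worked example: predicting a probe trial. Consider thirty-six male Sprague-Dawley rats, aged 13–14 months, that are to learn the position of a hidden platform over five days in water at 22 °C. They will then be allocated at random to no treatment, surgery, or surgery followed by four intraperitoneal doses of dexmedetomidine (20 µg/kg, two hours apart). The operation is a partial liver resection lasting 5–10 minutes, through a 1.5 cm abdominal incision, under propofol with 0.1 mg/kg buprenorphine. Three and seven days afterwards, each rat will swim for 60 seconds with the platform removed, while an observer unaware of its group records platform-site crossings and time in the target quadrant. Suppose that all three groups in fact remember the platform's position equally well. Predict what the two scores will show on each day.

With memory equal, I need to ask whether anything else would separate the groups. My first concern is swimming speed, since a sore or sedated rat covers less water and crosses the platform site less often. Propofol, dexmedetomidine and a single buprenorphine dose act over minutes to hours, though, so I expect no meaningful sedation by day three, even after a partial liver resection.

The wound could still be tender, but this is a brief operation through a small incision, followed by only a minute's swim. Roughly, a ten percent slowing would turn four crossings into 3.6, well within ordinary scatter. A convincing false deficit would need something nearer a one-third slowing, which seems unlikely after three days and less likely after seven. Quadrant time depends even less on speed.

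I also expect some forgetting, and the first platform-free trial may weaken searching in the second, but all groups share those influences.

I therefore predict similar crossings and similar target-quadrant times across the three groups on both days. On day three, all should spend more than the chance 15 seconds in the target quadrant and make a few crossings. By day seven, both scores will probably fall somewhat, without a consistent group difference.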